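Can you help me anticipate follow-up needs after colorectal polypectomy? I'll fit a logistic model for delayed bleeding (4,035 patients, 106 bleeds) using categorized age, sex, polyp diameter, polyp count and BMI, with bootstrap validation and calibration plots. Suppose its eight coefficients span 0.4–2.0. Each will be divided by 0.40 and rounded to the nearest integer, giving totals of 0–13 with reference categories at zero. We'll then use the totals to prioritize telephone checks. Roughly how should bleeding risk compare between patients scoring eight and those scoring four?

Your total is a rescaled log-odds of recorded bleeding, with each point worth about 0.40. A four-point gap therefore represents about 1.6 on that scale, or an odds ratio close to five.

Rounding could make the same total represent somewhat different risks. Each coefficient moves by at most 0.2, typically about 0.1, and each patient contributes at most five terms. For a particular pair, that might shift the odds ratio by roughly a third. Erasing a gap of 1.6 would require nearly all the errors to be large and aligned, and averaging over the profiles at each score makes that less likely still.

Something other than bleeding tendency could also produce a gradient. The outcome depends on a bleed being noticed and recorded, so closer attention to older patients or those with large polyps could exaggerate it, while preventive clipping could flatten it. Detection would have to differ about fivefold to explain the whole contrast, which is implausible for clinically significant bleeds. Clipping is simply part of the practice under which you want to predict risk.

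Finally, the fit could reflect chance. If the predictors carried no information, new patients would bleed at about 2.6% at every score, and your bootstrap-corrected discrimination would be near chance. With about 13 events per coefficient and effects reaching 2.0, modest shrinkage is much more likely. A calibration slope of 0.9, for example, would reduce the odds ratio to about 4.2.

You should expect patients scoring eight to have about five times the odds, and roughly four to five times the risk, of those scoring four. For illustration, 1% at four points would become about 4.8% at eight, and 2% would become about 9%. Your intercept and calibration plot will supply the absolute rates, and calling the higher scorers first is sensible.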